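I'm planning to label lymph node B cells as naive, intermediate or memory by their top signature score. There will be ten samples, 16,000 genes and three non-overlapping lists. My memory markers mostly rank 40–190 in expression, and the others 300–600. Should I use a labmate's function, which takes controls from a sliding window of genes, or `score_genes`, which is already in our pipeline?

Your lists differ in abundance as well as in the state they represent. When a second difference affects the readout, it gets mistaken for the one you care about. People testing enzymes on pectin face this risk: shorter chains tend to be cut faster, though causation is unproven, so a fragmented, methyl-rich product can suggest a preference for methylation.

With `score_genes`, the cause is known. Your top 640 genes share one control bin, which matches its members poorly. Memory markers will sit above their controls and the others below, giving each list an offset even without overlap. Related states can then collapse into one label, and your nodes would look falsely rich in memory cells.

Make the sliding window your default, set up as Adjusted Neighborhood Scoring. Pool all ten samples, sort by mean log-normalized expression, and drop markers in the top 50. Each remaining marker needs the window of 100 non-signature genes closest to its mean. Average the marker-minus-control differences, and check that every signature centres near zero before taking the highest.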